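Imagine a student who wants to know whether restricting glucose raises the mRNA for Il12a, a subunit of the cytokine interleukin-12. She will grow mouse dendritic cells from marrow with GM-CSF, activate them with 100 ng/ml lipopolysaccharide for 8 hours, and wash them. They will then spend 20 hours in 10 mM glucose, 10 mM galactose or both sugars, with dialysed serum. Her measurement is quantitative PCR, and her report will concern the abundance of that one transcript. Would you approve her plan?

Begin by matching the treatment to the thing being measured, because that decides whether galactose is a fair way to restrict glucose.

Galactose misleads you in these activated dendritic cells when you ask about the energy sensor AMPK or the growth regulator mTORC1. Lowering glucose turns the first on and the second off, and exchanging glucose for galactose does neither. Anyone studying those responses has to reduce glucose without supplying another sugar.

Our student, though, is measuring Il12a mRNA. In these very cells, it rises with low glucose and it rises with galactose. The treatments agree on her question, and she is making no claim about the signalling in between. Her wells with both sugars already cover a direct effect of galactose, and they should resemble glucose alone.

So she should harvest at 20 hours, normalise Il12a to her usual reference transcript, and express each condition relative to glucose. She can describe an increase in galactose as a response to glucose restriction. Approve the plan as written.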